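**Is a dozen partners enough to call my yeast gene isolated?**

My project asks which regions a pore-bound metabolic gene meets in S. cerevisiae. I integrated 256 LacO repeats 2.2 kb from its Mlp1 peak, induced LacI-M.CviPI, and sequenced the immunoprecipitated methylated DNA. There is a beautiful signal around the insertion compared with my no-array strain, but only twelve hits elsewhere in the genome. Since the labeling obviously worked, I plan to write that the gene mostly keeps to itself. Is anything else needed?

**Best answer**

Long-range sensitivity in these maps depends on how far the array is from the pore anchor, whereas local signal hardly does. Inside about 3 kb, expect several-fold to more than tenfold fewer distant hits than at 6–9 kb. The likely reason is that DNA pinned near the pore sweeps a small volume, although that motion has not been measured directly. Your twelve hits could therefore reflect where you integrated.

Make another strain with the repeats 7–9 kb out, after looking upstream and downstream for other Mlp1 peaks. Run it beside the old strain with about two hours of weak induction. Count by nucleosome-depleted region, because fixed bins dilute the signal, and accept log2 fold changes above 0.7 over the control at adjusted P below 0.05. Then compare the hits beyond 30 kb or on other chromosomes, giving both spacings.

Only if the list stays short should you argue for few partners. Keep your present data too, because a close array tends to pick out the closest partners, and they may well top the new ranking.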